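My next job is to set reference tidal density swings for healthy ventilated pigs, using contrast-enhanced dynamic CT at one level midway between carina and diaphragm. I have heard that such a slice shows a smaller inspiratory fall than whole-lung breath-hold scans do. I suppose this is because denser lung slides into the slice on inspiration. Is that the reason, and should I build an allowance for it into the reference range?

It is probably part of the reason. Density does rise cranially there, but a few millimetres of sliding explains only around 5–15 HU of a roughly 40 HU gap. The rest might reflect the holds themselves or uneven inflation, so I will add no allowance.

Experience differs among labs, so I will compare three adjacent, simultaneous 5 mm slices by breath phase in a few ventilated pigs and track a landmark. I will tabulate uncorrected fixed-plane swings, marking them probably conservative only if density rises cranially and tissue travels caudally.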